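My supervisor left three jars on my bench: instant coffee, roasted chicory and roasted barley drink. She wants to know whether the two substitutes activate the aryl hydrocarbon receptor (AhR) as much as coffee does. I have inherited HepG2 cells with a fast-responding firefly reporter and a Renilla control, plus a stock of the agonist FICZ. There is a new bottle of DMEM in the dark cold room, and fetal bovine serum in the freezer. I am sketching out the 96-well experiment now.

Every answer I give will be a ratio to vehicle wells, so I need those wells to be quiet. In DMEM they probably won't be. It can drive the reporter on the order of a few hundred times above phosphate-buffered saline (PBS), and the dark cold room is no guarantee against that. Adding 10% bovine serum might remove a third of the background one day and almost all of it the next. I could easily miss a modest barley response.

So I will use medium only for growth, seeding the day before. The drinks will go into warm calcium- and magnesium-free PBS, first as a pilot series from 10% by volume downward, to find harmless doses below the plateau. All wells will contain 10% water, counting the drink, and 0.1% DMSO.

I need triplicates of vehicle, FICZ and each drink, both with and without 10 µM CH-223191 to block AhR. I will aspirate, give one gentle PBS rinse, add 100 µL per well, and incubate at 37°C for four hours. Cells can lift without calcium, so I must look at them before carefully removing the liquid and lysing.

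Fold induction will be each well's firefly-to-Renilla ratio over the average vehicle ratio in that fluid. Inhibition by the blocker will point to AhR, though leftover signal won't disprove its involvement.

Would the order hold in another fluid? It might reverse, so I will rerun the key comparisons in pure adult human serum, whose baseline is only a little above PBS, and label each result with its fluid.

The support for all this is modest and comes from carcinoma lines. I will therefore run vehicle in PBS, human serum and complete medium on several days, with and without blocker, looking for a low, reproducible signal that scarcely drops.

Positives get a CYP1A1 mRNA check in either fluid. Protein work or overnight exposure belongs in serum, since PBS starves the cells. I won't read much into small gaps between drinks, or claim anything about people.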